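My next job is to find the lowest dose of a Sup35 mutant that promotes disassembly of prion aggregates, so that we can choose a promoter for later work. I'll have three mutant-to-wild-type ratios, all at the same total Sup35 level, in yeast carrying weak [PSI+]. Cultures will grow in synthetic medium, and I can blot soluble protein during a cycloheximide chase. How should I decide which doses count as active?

The obvious objection is that more mutant means more protein, but the totals are equal, so I can drop that.

What bothers me is using the contents of one pool to detect a flow into it. Other flows set those contents too, and can cancel or reverse the expected change. Immunologists meet this when blocking the shedding of a receptor: cells within tumours can display less of it anyway, probably because synthesis and internalisation also change.

For me, the other flow is aggregates mopping up monomer after synthesis has stopped. If I waited for a dose that raised soluble Sup35, I'd set the threshold too high, or never find one.

A weak variant's soluble pool normally sinks during the chase, so the first sign of activity may be that it sinks less. I need a strain with no mutant as my baseline. I'll sample at least five cultures per strain, split each between cycloheximide with and without 3 mM guanidine, and sample again at about 100 minutes. For each I'll calculate soluble after divided by soluble before. I'll choose the lowest dose whose ratio is significantly above the wild-type ratio, even if below 1, and whose decline returns when guanidine inhibits Hsp104.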